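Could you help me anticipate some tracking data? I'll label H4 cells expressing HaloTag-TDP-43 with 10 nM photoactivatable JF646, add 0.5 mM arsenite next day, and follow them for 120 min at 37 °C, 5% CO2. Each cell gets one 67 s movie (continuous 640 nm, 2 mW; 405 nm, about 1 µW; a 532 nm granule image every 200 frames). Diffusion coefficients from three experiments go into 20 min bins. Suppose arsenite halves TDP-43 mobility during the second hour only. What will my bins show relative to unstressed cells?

The useful detail is that each cell is filmed only once. Your time course is assembled from different cells, so one recorded at 110 minutes receives the same 67 seconds of illumination as one recorded at 10 minutes, provided you move to fresh fields.

That matters because light can stress cells, and TDP-43 responds to stress. For imaging to create a late slowdown, though, damage would have to accumulate across the session or develop within a movie only at late times. Your exposure is brief and mostly red, the more damaging 405 nm light is only about a microwatt, and the 532 nm images are intermittent. Any small effect within a movie is shared by early, late and unstressed cells. Two hours at 37 °C with 5% CO2 is also a routine stay on the stage for these cells. Neither is a plausible source of a twofold change confined to the second hour.

You should therefore see diffusion coefficients at about the unstressed level in the 0–20, 20–40 and 40–60 minute bins, and at about half that level in the 60–80, 80–100 and 100–120 minute bins. For illustration, if unstressed cells gave 4 µm²/s, you would get roughly 4, 4, 4, 2, 2 and 2 µm²/s. This takes halved mobility to mean a halved diffusion coefficient, which would shorten typical frame-to-frame steps by only about 30%.

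Each movie is short compared with a bin, so the binning will barely blur the change, although the 60–80 minute value will be intermediate if the slowdown takes some minutes to develop. Expect scatter from cell to cell, and show the three experimental means for each bin. The overall shape will be a flat first hour followed by a step down to about 50%.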